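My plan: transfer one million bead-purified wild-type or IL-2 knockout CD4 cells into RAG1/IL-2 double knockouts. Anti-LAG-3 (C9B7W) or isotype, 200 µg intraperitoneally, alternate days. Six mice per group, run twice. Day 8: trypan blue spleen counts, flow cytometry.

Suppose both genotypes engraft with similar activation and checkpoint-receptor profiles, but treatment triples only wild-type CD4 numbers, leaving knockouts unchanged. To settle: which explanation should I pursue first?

The hosts lack IL-2 as well as lymphocytes, so the transferred cells are the only source. Wild-type recipients have IL-2, and knockout recipients have none. The obvious reading is that expansion after LAG-3 blockade needs it.

The donors need some thought, though. IL-2 knockout mice have defective regulatory T cells and develop lymphoproliferative disease, so bead-purified CD4 cells from them could arrive already activated or exhausted. That could explain the missing response if they failed to engraft, lacked LAG-3, or were in a very different activation state. Here they engraft with similar activation and checkpoint profiles, so those explanations have little support. Each genotype also has its own isotype control, and a threefold effect across two runs of six mice per group is well beyond ordinary counting error.

The regulatory cells bear on how IL-2 matters. Total wild-type CD4 preparations contain roughly 10% of them, while knockout preparations contain fewer, with no IL-2 in the host to maintain them. Blockade could therefore increase IL-2-driven growth of conventional cells directly, or relieve suppression by a population that depends on IL-2. Both routes fit an IL-2 requirement, and total spleen counts don't distinguish them.

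I'll pursue IL-2 dependence first, with the working hypothesis that LAG-3 restrains expansion in the empty host by limiting IL-2 production or the response to it.

Next, transfer sorted naive, regulatory-depleted cells of each genotype, with anti-LAG-3 or isotype, and include knockout groups given IL-2. Measure CD4 numbers, early division, IL-2 production and phospho-STAT5. If the wild-type effect persists, transferred regulatory cells aren't needed. If a fixed, submaximal IL-2 dose restores the antibody effect in knockouts, IL-2 only has to be available. If it raises both knockout groups equally, that favours blockade working through increased IL-2 production.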